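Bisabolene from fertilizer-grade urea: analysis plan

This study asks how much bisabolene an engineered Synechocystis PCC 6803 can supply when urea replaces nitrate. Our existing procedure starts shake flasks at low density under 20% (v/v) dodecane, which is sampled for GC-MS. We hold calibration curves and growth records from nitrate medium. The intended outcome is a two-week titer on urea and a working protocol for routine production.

Overlay timing will be settled before a titer is reported. Dodecane that is nearly harmless on nitrate can inhibit dilute cyanobacteria on urea. Copying our existing procedure could thus depress production for the whole run, and we would wrongly assign the entire loss to the nitrogen source. Leaving sparse cultures without a trap for three days probably sacrifices little.

Cells will be washed twice in nitrate-free medium and inoculated at an OD750 of 0.15. One set will receive 1 mM urea and another 2 mM nitrate, which supplies equal nitrogen. These doses will be repeated about every four days, and any yellowing will be noted. Each set will contain three treatments in triplicate: dodecane at inoculation, dodecane at 72 hours, and no dodecane. Overlays will stay until harvest, and every withdrawal will be logged.

The analysis will proceed in four steps.

1. We will express each overlaid culture's growth as a fraction of growth without dodecane in the same medium. This separates harm from the solvent from weak growth on urea itself.
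2. We will compute titer as (bisabolene concentration in the overlay × overlay volume remaining + bisabolene removed in earlier samples) ÷ culture volume.
3. We will choose the schedule by that titer. Product per cell will not decide it, because a stunted culture can look efficient while delivering little. If immediate addition does not impair growth, we will retain it.
4. If cultures overlaid at 72 hours are still inhibited, we will test later addition or a denser start before fixing the protocol.

Support for the delay is confined to Cyanothece PCC 7425 with dodecane, and it is unclear whether the benefit comes from greater cell density or from acclimation to urea. We will therefore assume no particular gain in Synechocystis and will estimate it from our own flasks, reporting the spread among replicates.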